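A sample does not stop changing because we have finished preparing it. Unless something holds it still, its first form gives way to later ones.

Respiratory syncytial virus used in antibody tests carries a surface protein that spontaneously snaps into a second shape. After a few days in the refrigerator, the protein is still detectable, but antibodies to its original shape may find almost nothing.

SpyCatcher and SpyTag, two protein partners that bond permanently, can apparently go on joining even after boiling in detergent, possibly because one refolds. A stored sample then overstates how much had coupled. In both cases, the result partly records the wait.

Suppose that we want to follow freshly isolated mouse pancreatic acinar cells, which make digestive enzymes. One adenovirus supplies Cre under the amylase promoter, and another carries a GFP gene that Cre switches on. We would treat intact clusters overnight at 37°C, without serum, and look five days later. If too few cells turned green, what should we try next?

This procedure also contains a wait, during which the starting form can slip away. Acinar identity corresponds to the viral protein's first shape, and duct-like cells accumulate as the joined partners do, although by a quite different mechanism. If the amylase promoter fades during delivery, cells can receive both vectors and stay dark, and we might wrongly blame the dose.

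Refrigeration fails to save the viral protein, so the remedy has to come from knowledge of the cells. Human acinar cells keep their identity in the cold and still accept adenovirus, giving nearly 30% labelling after a cold night, more than after a warm one. Mouse cells need their own test. Divide a fresh preparation between 4°C and 37°C overnight, with 100 infectious units of each vector per cell, and check delivery in separate wells with an always-active GFP vector. Wash, culture everything at 37°C for five days, and keep the cold step if it gives more green cells.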